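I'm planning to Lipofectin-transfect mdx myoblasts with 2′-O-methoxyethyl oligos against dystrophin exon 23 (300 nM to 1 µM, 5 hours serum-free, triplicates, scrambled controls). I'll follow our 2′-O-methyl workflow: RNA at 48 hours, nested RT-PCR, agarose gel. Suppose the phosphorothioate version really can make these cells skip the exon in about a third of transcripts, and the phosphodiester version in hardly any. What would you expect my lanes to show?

I'd expect two clear bands in the phosphorothioate lanes: full-length product and a skipped product 213 bp shorter. With the usual nested primers in exons 20 and 26, that's about 900 and 690 bp. The phosphodiester lanes should show full-length product with at most a faint lower band, and the scrambled lanes essentially full-length alone.

My first thought is whether the methoxyethyl chemistry needs a different workflow, but it also blocks splicing without recruiting RNase H, and both backbones are negatively charged, so they'll complex with Lipofectin. Five hours of uptake and a 48-hour harvest should suit them. Myoblasts make little dystrophin message, but nested PCR is sensitive enough for that.

Would the lower band be exactly a third of the signal? It may look stronger, because shorter products amplify more readily and skipping removes the premature stop codon, which can stabilise the transcript. That makes the percentage approximate, but it won't blur a third versus hardly any. The difference between backbones should be obvious across your triplicates.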